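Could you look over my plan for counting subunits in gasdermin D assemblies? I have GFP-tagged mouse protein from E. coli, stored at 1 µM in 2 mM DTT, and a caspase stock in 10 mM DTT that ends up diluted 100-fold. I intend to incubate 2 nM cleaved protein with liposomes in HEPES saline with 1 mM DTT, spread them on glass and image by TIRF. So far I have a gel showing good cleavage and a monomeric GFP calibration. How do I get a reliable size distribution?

The usual approach is to protect the cysteines with DTT and go straight to spot brightness. But at 2 nM gasdermin D, 1 mM DTT, TCEP or 2-mercaptoethanol can suppress stable membrane association. Uninserted protein washes away, so you would size only what remained.

1. Most importantly, dilute and incubate in neutral HEPES saline without reductant. Carryover is stock reductant concentration divided by dilution factor. Your protein contributes 2 mM/500, or 4 µM, and your caspase contributes 100 µM. No safe dose is established, so exchange the buffers and titrate any DTT you cannot avoid.

2. Find out whether the cysteines are actually free. Mouse protein from E. coli can already be S-acylated, mainly at Cys192. Block free thiols with N-ethylmaleimide, cleave thioesters with hydroxylamine, capture the exposed thiols and immunoblot. Include C192A and a control without hydroxylamine. A positive result does not prove that DTT removes the anchor, and identifying the fatty acid requires mass spectrometry.

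3. Incubate 2 nM cleaved protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, since binding is poor without anionic lipid. Then form the bilayer. Dilute crowded samples only after incubation, because concentration changes assembly size.

4. Count spots per area, correcting for dilution. Run uncleaved protein and a 1 mM DTT sample alongside, expecting fewer spots in both. Results with reductants are mixed across labs, so use this comparison to measure the loss in your preparation.

5. Only then fit brightness with Gaussians centered at integer multiples of your GFP monomer value, correcting for nonfluorescent tags. Expect mainly dimers and trimers at 2 nM, and larger assemblies at 20 nM.

Report density and size separately. Normal density does not establish function, since cysteine mutants can bind well yet permeabilize liposomes poorly.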